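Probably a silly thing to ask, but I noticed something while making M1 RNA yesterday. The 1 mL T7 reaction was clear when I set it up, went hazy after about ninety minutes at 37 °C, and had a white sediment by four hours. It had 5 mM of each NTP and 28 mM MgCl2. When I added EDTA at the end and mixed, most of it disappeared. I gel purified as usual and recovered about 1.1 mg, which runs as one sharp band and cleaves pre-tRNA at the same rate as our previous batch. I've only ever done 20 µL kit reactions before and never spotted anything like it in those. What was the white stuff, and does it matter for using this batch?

That was almost certainly magnesium pyrophosphate, and your batch is fine to use. Each nucleotide added releases pyrophosphate, which precipitates with magnesium as it accumulates. EDTA chelates the magnesium, which is why the sediment dissolved. It usually signals a productive transcription, and your sharp band and normal cleavage rate show the RNA came through well.

In 20 µL there is little to see, and many kits include pyrophosphatase, which prevents it.

You needn't change anything, but adding inorganic pyrophosphatase at about 1 to 5 U/mL next time should keep the reaction clear and may improve yield by keeping magnesium available. Otherwise, keep clearing it with EDTA, about 50 mM final, before any spin, since the sediment can carry RNA down with it.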